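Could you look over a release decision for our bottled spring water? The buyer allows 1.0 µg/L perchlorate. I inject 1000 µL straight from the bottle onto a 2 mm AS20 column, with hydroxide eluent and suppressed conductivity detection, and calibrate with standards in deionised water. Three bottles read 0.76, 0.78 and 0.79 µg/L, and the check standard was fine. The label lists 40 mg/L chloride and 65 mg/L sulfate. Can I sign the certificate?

Signing now could pass water that exceeds the specification. Perchlorate rides on the tail of the major anions, and near 1 µg/L it can read 30–50% low. Larger injections and lower concentrations worsen the loss, which neither replicates nor clean standards reveal.

1. Verify the major anions, then spike a similar perchlorate-free water at 1 and 5 µg/L.
2. Inject 500, 750 and 1000 µL. Recovery is the spiked water's peak area divided by that of an equal deionised-water standard at the same volume.
3. Choose a volume that gives 85–115% recovery and enough sensitivity at 1 µg/L. If none does, remove the anions with barium/silver/hydrogen-form cartridges, and validate that level with treated blanks and spikes.
4. Divide your existing readings by the low-level recovery at 1000 µL. If that were 0.60, your 0.78 would become 1.3 µg/L.

Hold the lot as a probable exceedance until matrix-matched calibration or mass spectrometry settles it. Laboratories differ on this effect, so let your own spikes set the correction.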